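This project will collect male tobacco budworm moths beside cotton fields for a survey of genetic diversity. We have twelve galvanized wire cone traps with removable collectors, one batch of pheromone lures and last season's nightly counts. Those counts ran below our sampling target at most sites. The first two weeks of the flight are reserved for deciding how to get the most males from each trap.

The primary comparison will be bare against white-wrapped traps. Adjusting lures alone would neglect visibility: males of the related corn earworm appear to use brightness against foliage as well as odor, and gray wire catches them poorly. Wrapping gives anything from a modest to a severalfold gain in that species, but the evidence is limited, and we will not assume it transfers to budworm.

1. On six traps, we will cover cone and collector separately in white cheesecloth, matching weave and layers and leaving entrance and funnel open. Darkened cloth will be replaced.
2. Each of six blocks will hold one wrapped and one bare trap, identically baited and clear of leaves. Positions will be swapped nightly.
3. For each block and night, we will calculate share = trap catch / block total, which allows for changing moth abundance. Totals of zero yield no share.
4. We will report mean shares by block alongside raw counts.

We will adopt wrapping if wrapped shares consistently exceed one half, recognizing that a lone trap may show a different gain.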